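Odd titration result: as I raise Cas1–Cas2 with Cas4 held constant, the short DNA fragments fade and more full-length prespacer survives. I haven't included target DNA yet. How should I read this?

Most likely Cas1–Cas2 is blocking Cas4, either by shielding the prespacer or through Cas1 binding Cas4. With separately purified type V-A proteins, Cas1 can stop cleavage altogether, even with a PAM. Without target DNA, this tells you about protection and processing, but not yet integration.

Extra salt from the protein stock may also be inhibiting Cas4. Equalise storage buffer across the titration, then compare Cas4 alone, Cas1–Cas2 alone and Cas4 with Cas1 only. A gel shift that tracks survival supports shielding, whereas equal protection by Cas1 without DNA binding suggests sequestration.

Check a denaturing gel for a discrete, PAM-dependent product just below full length, because correct trimming can resemble survival. If it's there, add target at the ratio giving most of it. If not, give Cas4 about 30 minutes alone with the prespacer before adding Cas1–Cas2 and target. Titrate Cas4 so shortened DNA persists, and try longer 3′ overhangs. Compare both orders, since some type I Cas4s need Cas1.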